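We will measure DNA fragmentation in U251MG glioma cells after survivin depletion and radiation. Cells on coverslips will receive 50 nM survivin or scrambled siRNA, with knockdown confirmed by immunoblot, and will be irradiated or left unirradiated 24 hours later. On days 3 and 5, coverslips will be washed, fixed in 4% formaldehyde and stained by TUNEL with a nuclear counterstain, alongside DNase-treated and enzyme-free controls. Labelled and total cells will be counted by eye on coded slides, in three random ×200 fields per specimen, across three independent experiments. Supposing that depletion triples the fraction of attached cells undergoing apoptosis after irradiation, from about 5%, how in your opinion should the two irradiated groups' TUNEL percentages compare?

TUNEL uses terminal transferase to label free 3′ DNA ends, which become very abundant in apoptotic nuclei. Breaks made directly by radiation are far fewer and mostly repaired within a day, so labelling on days 3 and 5 should mainly reflect dying cells. Washing leaves the attached population, which is the one your supposition describes.

Scoring by eye does involve judgement, and two counters might disagree over faint nuclei. To create or erase a threefold difference, though, the threshold would have to differ substantially between groups. Coding the slides prevents that, and the DNase-treated and enzyme-free controls show what positive and negative look like. A stricter counter would lower both values somewhat while preserving their order. Three fields should supply roughly a few hundred cells per specimen, enough across three experiments to resolve a ten-point gap.

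I would expect about 15% TUNEL-positive cells in the irradiated, survivin-depleted group against about 5% in the irradiated scrambled group, a roughly threefold difference.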